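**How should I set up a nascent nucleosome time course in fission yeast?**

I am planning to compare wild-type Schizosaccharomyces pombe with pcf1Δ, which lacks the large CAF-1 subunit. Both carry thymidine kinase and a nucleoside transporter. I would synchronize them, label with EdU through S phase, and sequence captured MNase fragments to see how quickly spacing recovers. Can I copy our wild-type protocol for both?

**Best answer:** Most people would take the wild-type dose and give it to both strains, since that looks like the fair comparison. However, equal exposure need not mean equal stress. In budding yeast lacking the corresponding subunit, Cac1, EdU that works in wild type may activate the checkpoint and severely disrupt replication. The evidence is qualitative and does not establish this in pombe, but a similar response could masquerade as your assembly phenotype.

Synchronize each strain, divide it, and add your intended EdU to only one half. Follow DNA content by flow cytometry for the full length of the planned experiment. If possible, also monitor activation of Cds1, the pombe counterpart of Rad53.

Should pcf1Δ be equally delayed in both halves, look into the strain or your synchronization. Should labelled and unlabelled halves agree in both strains, copy your protocol. Should EdU disturb either one, reduce the exposure and check again, or adapt heavy-isotope density labelling to pombe and use it for both.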